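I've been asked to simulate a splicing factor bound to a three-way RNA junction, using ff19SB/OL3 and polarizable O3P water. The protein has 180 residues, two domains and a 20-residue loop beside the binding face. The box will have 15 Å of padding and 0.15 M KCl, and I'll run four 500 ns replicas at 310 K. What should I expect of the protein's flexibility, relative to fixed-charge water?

The obvious worry is contact between periodic images, but 15 Å of padding is generous for a folded complex.

I'm less sure about exchanging one component of a model while leaving the others as they were. A simulated fold survives through a close contest between the chain's attraction to itself and its attraction to the solvent. A new solvent can tip that contest, even if it is more realistic on its own.

My exchanged component is O3P, and with ff19SB/OL3 it can disorganize a bound protein within hundreds of nanoseconds. Such an imbalance is probably why, though that is untested. Long loops, termini and metal sites go first, so I expect extra motion at my loop, and perhaps fewer contacts with the RNA beside it. I could easily write up a failing structure as a well-sampled one.

So any extra motion has to be checked for damage. I'll calculate protein and RNA RMSD separately, treat a high, broad protein distribution as a warning, and view the loop directly. For production I'll propose fixed-charge water. Even OPC needs watching: it holds some complexes together for 500 ns, yet can disrupt an interface or an intricate RNA fold in microsecond runs. I'll run four replicas each of ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, following the interface and the junction's tertiary contacts throughout.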